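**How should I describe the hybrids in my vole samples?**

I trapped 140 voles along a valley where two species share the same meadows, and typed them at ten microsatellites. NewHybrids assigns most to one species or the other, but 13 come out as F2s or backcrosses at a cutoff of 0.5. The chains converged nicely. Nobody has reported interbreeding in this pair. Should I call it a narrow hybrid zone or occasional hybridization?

**Best answer:** Neither is justified yet. With a panel that small, NewHybrids can call roughly a tenth of pure animals hybrids, which could account for all 13. Separate species can mutate to identical allele lengths, and converged chains cannot exclude that explanation.

Start by measuring your own error, because that rough figure rests on limited evidence. Take pure references of both species from near and far, simulate parentals, F1s, F2s and backcrosses, and analyze them with your current settings. Multiply the fraction of parentals called hybrids by 140. If 13 lies within the uncertainty of that number, you have not established hybridization.

Next, run Structure with K = 2. Voles flagged only by NewHybrids stay unresolved, since Structure can miss real hybrids. Rerun on subsets and with and without references, and distrust any call that changes.

Ideally, type the suspects and references at thousands of SNPs. Recent hybrids should show mixed ancestry and fall between the species in a PCA. Until then, write "putative hybrids" and draw no conclusion about incomplete isolation.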